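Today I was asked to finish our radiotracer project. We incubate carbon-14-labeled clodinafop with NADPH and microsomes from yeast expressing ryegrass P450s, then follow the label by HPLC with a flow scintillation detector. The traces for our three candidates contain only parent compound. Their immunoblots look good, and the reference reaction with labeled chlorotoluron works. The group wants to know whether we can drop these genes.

Most people would first inject more counts, then drop the genes if nothing appeared. But a stronger signal cannot reveal product that never formed, and some P450s oxidize clodinafop detectably only in intact yeast. Neither chlorotoluron turnover nor a blot validates these blanks. I'll feed labeled clodinafop to induced cultures for 24 hours and compare supernatant traces with an empty-vector culture, watching for small peaks to identify by LC–MS. Each format also needs a known clodinafop oxidizer before its negatives count. Cells aren't always better, though: for nicosulfuron, which they can miss, I'd begin with microsomes and NADPH.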